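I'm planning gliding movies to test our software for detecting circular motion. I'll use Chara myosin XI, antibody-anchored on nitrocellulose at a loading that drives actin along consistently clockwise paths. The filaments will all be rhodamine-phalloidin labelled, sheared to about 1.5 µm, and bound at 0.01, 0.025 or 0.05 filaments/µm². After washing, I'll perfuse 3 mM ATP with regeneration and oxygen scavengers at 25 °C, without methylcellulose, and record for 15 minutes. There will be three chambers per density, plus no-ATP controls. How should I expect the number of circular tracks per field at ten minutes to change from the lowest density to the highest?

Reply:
The scaling depends mainly on whether each filament circles by itself or needs neighbours to do so. At your myosin loading, clockwise curvature is already a property of individual paths, and adding actin leaves that loading unchanged. Crowded filaments can align and gather into shared rings, however, so it matters how close you come to crowding. Number density multiplied by length squared runs from about 0.02 to 0.11, whereas collective alignment generally needs values of order one or more. Even at the top density, typical spacing is about 4.5 µm, or three filament lengths. Paths will meet, but without methylcellulose to hold filaments together, most encounters should be brief crossings.

The filaments you bind will not all be there at ten minutes. Short filaments on a fast motor can let go once ATP arrives, and those that diffuse away may never land again. This could lower your counts considerably, and the no-ATP chambers won't reveal it because rigor bonds hold actin down. Still, escape depends on filament length and the motors within reach, which are the same in all three conditions, so each should lose a similar fraction. Breakage likewise acts per filament, while gliding out of the field is roughly balanced by gliding in.

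Could the densest chambers run down or fade sooner? So little actin will hardly dent 3 mM ATP with regeneration. Bleaching is limited by your scavengers and depends on illumination, so under identical imaging it should leave the ratios alone too.

I would expect the number of circular tracks to rise roughly in proportion to starting density, about 1 to 2.5 to 5, with similar radii and a similar fraction of filaments circling throughout. A 100 by 100 µm field would start with about 100, 250 or 500 filaments, of which some common fraction will be circling at ten minutes. That fraction is hard to predict, but I am fairly confident of an approximately fivefold increase from lowest to highest.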